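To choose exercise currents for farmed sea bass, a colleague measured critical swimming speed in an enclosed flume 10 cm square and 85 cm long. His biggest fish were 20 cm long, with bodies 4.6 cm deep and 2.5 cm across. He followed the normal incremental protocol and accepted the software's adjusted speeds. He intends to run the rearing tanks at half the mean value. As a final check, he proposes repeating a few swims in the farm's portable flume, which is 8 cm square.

The proposed check could give false reassurance. These bass have a frontal area of π × 4.6 × 2.5 / 4, about 9 cm², so they obstruct 9% of one flume and 14% of the other. Two sections that tight can agree because both depress performance. Uneven acceleration around the body and a cramped swimming style are the probable causes, and readings may be low by 20% or so even within the customary 10% allowance.

If the software uses the standard solid-blocking formula, it restores only a small part of that deficit. The tanks could therefore provide gentler exercise than he intends.

His reference should be a section near 2% blockage. Its side is √(9/0.02), rounded up to 22 cm, and its length should be at least four body lengths, or 80 cm. He should calibrate it independently and test fish of matching size with unchanged increments and stopping rules. This also checks whether guidance drawn from young grass carp holds for bass. For later routine work, a 14 cm section would stay below the precautionary 5% ceiling, but needs the same validation.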